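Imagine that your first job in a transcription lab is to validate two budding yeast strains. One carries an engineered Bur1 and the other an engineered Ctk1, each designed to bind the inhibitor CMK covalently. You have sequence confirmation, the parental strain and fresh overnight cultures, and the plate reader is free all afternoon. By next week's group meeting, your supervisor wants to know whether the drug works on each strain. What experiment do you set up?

You should pour agar plates, and the reason is worth remembering. A covalent inhibitor permanently disables a kinase molecule, but the cell can make another. In liquid, substrate phosphorylation can fall within minutes and be on its way back within one cell cycle. An afternoon's growth curve may then look normal. On agar, sparse cells sit on a large reservoir of drug, and growth can stay blocked for days. That explanation is likely, although nobody should mistake it for a proven mechanism.

First, add one volume of 10 mM CMK in DMSO per thousand volumes of cooled YPD agar to get 10 µM. Your control plates get 0.1% DMSO. Next, bring the strains to equal density, make threefold dilutions, and spot them beside the parent on both plates. Go far enough to see individual colonies. Incubate at 30°C and take daily pictures until the controls form clear colonies, usually in two or three days.

Now score colony size and the last spot that grows. Compare each strain with itself on DMSO, because the engineering alone may impair the kinase. The parent should be indifferent to CMK. Bur1 is essential, so expect little or no growth. Ctk1 is nonessential, so expect smaller colonies. Include a CTK1 deletion for reference, and grow extra plates for longer at 16°C, where that defect is clearest. If you cannot decide, titrate the drug in agar.

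Finally, confirm the biochemistry. Add 20 µM CMK to log-phase cells, and blot a substrate beforehand and at 15 minutes. For Bur1, use the phosphorylated Rpb1 linker. To extend inhibition, try fresh doses every 20–30 minutes, including for the parent, and blot again.

Not every lab sees the same behavior, and sensitized Kin28 arrests well in liquid. Check your own strain by comparing both formats and sampling phosphorylation through 90 minutes.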